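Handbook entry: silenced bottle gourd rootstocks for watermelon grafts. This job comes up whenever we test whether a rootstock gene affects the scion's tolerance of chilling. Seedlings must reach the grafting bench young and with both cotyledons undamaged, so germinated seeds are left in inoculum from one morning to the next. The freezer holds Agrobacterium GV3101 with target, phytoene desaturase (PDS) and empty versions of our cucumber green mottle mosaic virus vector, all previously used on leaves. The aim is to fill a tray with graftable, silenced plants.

The detail that matters is the full day that the seeds spend among the bacteria. With such long contact, the leaf-infiltration density of OD600 1.0 can cost you most of the silenced plants that a weaker suspension would give. Take the greatest care over steps 3 and 4.

1. Culture each strain with antibiotics for about 24 hours at 28°C. Selection maintains the plasmids.
2. Pellet the cells and take them up in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone. Acetosyringone induces the genes for DNA transfer.
3. Adjust to OD600 0.4, using stock volume = final volume × 0.4 / stock OD600. For 50 mL from a stock at 2.0, mix 10 mL with 40 mL of buffer. Heavier suspensions may stress seedlings or trigger defences, although the mechanism is unproven.
4. For each new cultivar, first run replicate PDS batches at 0.2, 0.4, 0.6, 0.8 and 1.0, keeping soak time constant. The value of 0.4 rests on little evidence, so check it locally. Log survival and adopt the density with the most usable silenced seedlings per seed treated, because counting only survivors hides losses.
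5. Prepare an empty-vector batch at every density used. Long, heavy inoculation can itself produce pallor that resembles silencing.
6. Soak the germinated seeds for one day and sow them. Leave out vacuum, wounding, surfactant and antioxidants such as cysteine. Soaking alone can be enough, and extras should be considered only once density is settled.
7. Inspect the true leaves of the PDS plants at about three weeks. The bleached fraction shows how often silencing took hold.
8. Run RT-qPCR for the target in the relevant rootstock tissue at grafting age. A high bleached fraction does not tell you how far the transcript has fallen.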